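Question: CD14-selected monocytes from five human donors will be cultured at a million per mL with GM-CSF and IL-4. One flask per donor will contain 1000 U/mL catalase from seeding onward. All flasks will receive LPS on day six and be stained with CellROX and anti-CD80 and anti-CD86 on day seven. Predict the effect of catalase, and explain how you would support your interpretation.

Model answer: The treatment imposes a lasting sink on a molecule whose production the cells control. Diffusion alone predicts a lower internal level, and buffering predicts little change, but both arguments treat production as constant. Over days it may shift, and the level can then settle on either side of where it began.

Here the sink is extracellular catalase, present for the whole of differentiation. The direction can't be deduced, but in this system the limited evidence points upward, probably because the cells generate more oxidant. Someone expecting dim cells would wrongly decide that the enzyme had failed.

Expect CellROX to rise by about 60%, with lower CD80 and CD86, even as medium H₂O₂ falls by about a third. The poor maturation may thus reflect more intracellular oxidant.

To support this, first confirm scavenging by assaying supernatants with Amplex UltraRed and peroxidase. Separately, calculate each donor's treated/untreated ratio of median CellROX fluorescence, subtracting each arm's unstained background. Finally, culture both arms with vehicle or about 20 nM MitoQ, checking that it lowers the signal and spares viability. Recovery of CD86 in the catalase arm would implicate the internal rise.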